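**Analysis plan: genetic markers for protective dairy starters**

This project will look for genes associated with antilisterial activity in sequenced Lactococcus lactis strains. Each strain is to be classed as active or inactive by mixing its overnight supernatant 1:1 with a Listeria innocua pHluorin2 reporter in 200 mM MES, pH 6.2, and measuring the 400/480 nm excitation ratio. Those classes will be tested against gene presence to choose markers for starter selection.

Set every acidic supernatant to pH 6.2 before adding reporter cells, and classify strains only from wells with a verified trough between the excitation peaks. Spent medium high in lactate and near pH 4–4.5 can suppress fluorescence and level both peaks in spite of the MES. Ratios from such wells could misclassify strains, so that the association analysis tracks acid production or misses real bacteriocin genes. The spectral loss and the protection given by neutralizing are known for this reporter with a single nisin-producing strain, and we will not presume that our other strains behave better.

1. Measure each supernatant's pH and titrate with 1 M NaOH, recording the starting value and volume added. Give this step priority, since every later inference depends on readable spectra.

2. If the workload prevents exact titration, use pH 5.5–6.5 initially. That range comes from working practice rather than formal validation, so confirm all positives with fresh supernatant at pH 6.2.

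3. Incubate samples with the reporter for 30 minutes, placing medium and permeabilized controls on each plate. Resolve any control failure before continuing.

4. Measure emission at 520 nm using excitation at 400, 440 and 480 nm.

5. Admit a ratio only when the 440 nm intensity is less than half the sum of the other two. This screens for collapse, although a resulting gain in classification accuracy has not been demonstrated.

6. Repeat every rejected sample at pH 6.2. Do not code it as inactive or delete the strain, because either choice could strip real producers from the active group.

7. Class a strain as active when its admitted ratios are reproducibly below the medium control, using a threshold fixed before examining genotypes.

8. Once the repeats are complete, freeze the phenotype table. Test gene associations with allowance for strain relatedness, and select candidate markers from that analysis.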